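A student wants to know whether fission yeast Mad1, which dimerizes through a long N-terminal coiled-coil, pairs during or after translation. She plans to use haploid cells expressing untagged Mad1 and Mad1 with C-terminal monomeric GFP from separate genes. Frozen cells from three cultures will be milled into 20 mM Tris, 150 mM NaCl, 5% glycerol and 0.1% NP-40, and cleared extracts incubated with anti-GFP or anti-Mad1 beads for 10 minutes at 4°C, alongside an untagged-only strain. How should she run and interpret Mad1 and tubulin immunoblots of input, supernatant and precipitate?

I start with what each mechanism predicts. Chains pairing on the same mRNA should give tagged-only and untagged-only dimers. Random pairing with equal expression should put half the untagged Mad1 into mixed dimers, giving about one untagged chain per two tagged chains on anti-GFP beads.

Could subunits swap in the extract? I doubt a long coiled-coil would exchange appreciably during ten cold minutes in mild buffer. Could clipping of GFP mimic untagged Mad1? That should be minor with protease inhibitors, and neither effect would falsely produce an absence of mixed dimers.

I would load equal cell equivalents of input and supernatant beside a known multiple of precipitate, resolve both forms, and probe with anti-Mad1 within its linear range. Tubulin should match between input and supernatant and be absent from precipitates. Anti-Mad1 beads should recover both forms, while anti-GFP beads should recover nothing from the untagged-only strain.

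If anti-GFP depletes Mad1-GFP but leaves untagged Mad1 in the supernatant, with little on the beads, I would conclude that pairing is co-translational, the outcome I favour for an N-terminal coiled-coil. Co-precipitation near the random expectation, adjusted for input ratios, would instead favour pairing after translation, although it would not exclude nascent chains pairing with partners from other transcripts.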